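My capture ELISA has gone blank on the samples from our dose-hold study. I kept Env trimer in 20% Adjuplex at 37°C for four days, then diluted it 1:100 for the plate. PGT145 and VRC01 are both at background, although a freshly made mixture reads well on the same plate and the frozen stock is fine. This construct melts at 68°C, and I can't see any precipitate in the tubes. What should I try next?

Most likely the blank is real. At 37°C, Adjuplex can abolish antibody binding to unfixed Env within about three days, even with a 68°C melt. Your fresh mixture argues against assay interference, and losing VRC01 alongside PGT145 suggests general degradation rather than opening, though the mechanism is unknown.

Repeat with and without Adjuplex at 4°C and 37°C, sampling at 0, 2, 6, 12, 24, 48 and 72 hours. Use the lowest practical dilution, compare each antibody with its starting signal and run native gels alongside.

If the trimer survives cold, mix on the day and keep doses cold, though that won't protect it after injection. For longer survival, test a saponin adjuvant, a squalene emulsion or less Adjuplex. Alternatively, cross-link 0.5 mg/mL trimer in PBS with 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Remove open forms by antibody affinity, repurify by SEC and retest beside unfixed trimer. Titrate the fixative, since it can reduce apex binding. Decay in a tube doesn't prove the vaccine will fail.

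To exclude other causes, run a reducing Western of held and fresh mixtures with a polyclonal or linear-epitope antibody, including an SDS rinse of the emptied tube.

- If Env is intact, it's probably unfolded or masked. Dilute both mixtures into 0.5 M NaCl with mild detergent. Restored binding points to masking. Check the pH too, since carbomer is acidic.
- If Env is mainly in the rinse, switch to low-binding tubes.
- If it's fragmented, also suspect proteases or contamination and repeat with sterile, repurified stock.

If you capture through a tag, blot for that too, because losing it would blank both antibodies. Lectin capture gets around that.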